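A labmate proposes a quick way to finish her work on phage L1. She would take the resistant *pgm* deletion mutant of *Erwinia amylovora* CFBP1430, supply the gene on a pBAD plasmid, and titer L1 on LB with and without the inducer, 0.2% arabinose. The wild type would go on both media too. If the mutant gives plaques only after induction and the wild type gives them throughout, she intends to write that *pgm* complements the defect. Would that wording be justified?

It would not, because she could get that pattern with no gene in the plasmid. On LB, 0.2% arabinose by itself restores L1 infection of the CFBP1430 *pgm* mutant, through a mechanism that remains unexplained. The wild type cannot expose this, since it is sensitive on both media.

She needs the mutant carrying empty pBAD. She should plate it, the complemented mutant and the wild type with and without arabinose, using the same sugar stock, dose and LB batch, and spot an L1 dilution series on all six lawns.

Expect plaques on the induced empty-vector lawn. She must therefore count plaques and divide the induced complemented titer by the induced empty-vector titer. Only a reproducible gain belongs to *pgm*. Rescue without arabinose also counts, provided the uninduced empty-vector strain stays resistant.

Equal induced titers would make that comparison uninformative, without showing that the gene is inactive. If she gets those and no uninduced rescue, she should next try *pgm* under its native promoter on plain LB, and hold the sentence until then.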